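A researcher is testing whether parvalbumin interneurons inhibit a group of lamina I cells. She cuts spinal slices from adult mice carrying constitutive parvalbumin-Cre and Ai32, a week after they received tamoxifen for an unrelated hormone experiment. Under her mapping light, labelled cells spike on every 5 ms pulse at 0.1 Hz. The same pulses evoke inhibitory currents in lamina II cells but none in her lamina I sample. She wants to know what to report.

**What would most people do first?** They would report that no functional input was detected in the sampled lamina I cells.

**When would that mislead?** It misleads when light fails to fire the presynaptic neurons, as can happen within about three weeks of tamoxifen-induced recombination or at excessive pulse rates.

**Does that apply here?** No. Her Cre is constitutive, so tamoxifen did not start opsin expression, and her cells follow the chosen rate. She should report the negative result without waiting, with the usual caveat that slicing can sever connections.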